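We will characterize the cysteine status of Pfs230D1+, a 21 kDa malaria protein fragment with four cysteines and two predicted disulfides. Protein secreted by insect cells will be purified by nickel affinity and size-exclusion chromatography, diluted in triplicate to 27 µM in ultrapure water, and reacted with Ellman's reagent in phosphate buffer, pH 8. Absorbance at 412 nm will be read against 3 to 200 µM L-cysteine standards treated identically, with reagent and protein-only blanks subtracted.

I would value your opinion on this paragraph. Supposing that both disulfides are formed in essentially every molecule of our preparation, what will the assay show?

I'll work out the scale first. Ellman's reagent releases one yellow thiolate per accessible free thiol and gives essentially none with intact disulfides. At 27 µM protein, four free cysteines would read as 108 µM and one broken disulfide per molecule as 54 µM. The lowest standard corresponds to about 0.11 thiol per molecule, so the range is suitable.

What differs between my sample and the standards? Free cysteine is fully exposed, whereas a folded protein can bury a thiol and make it read low. That error would not cancel in calibration. Here, however, all four cysteines are paired by assumption, so there is nothing to hide. Burial only limits how firmly I could argue backwards from a low reading in an unknown preparation.

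I also wonder whether the blanks cancel properly. The reagent hydrolyses slowly at pH 8, but a blank of the same age covers that, and the protein-only blank covers scattering. Any nickel carried over should largely have been removed by size exclusion. These residuals should be far below the signal from even one thiol per molecule.

I therefore expect essentially no yellow colour above the blanks, with corrected absorbance near zero and below the 3 µM standard. I'd report fewer than about 0.1 accessible thiols per molecule, consistent with both disulfides being formed. The paragraph is sound for that claim. A parallel measurement in guanidine would extend it to buried thiols, while establishing which cysteines are paired would take peptide mapping.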